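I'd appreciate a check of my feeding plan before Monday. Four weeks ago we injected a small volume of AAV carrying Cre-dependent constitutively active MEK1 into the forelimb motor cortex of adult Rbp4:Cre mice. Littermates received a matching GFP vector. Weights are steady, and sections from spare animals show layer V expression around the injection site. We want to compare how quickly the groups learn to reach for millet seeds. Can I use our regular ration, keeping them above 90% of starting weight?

Yes, your regular ration is appropriate. The concern with this driver arises when it is bred to an inherited active MEK1 allele. Cre then activates the allele in liver too, producing enlarged livers and mice that may die under mild restriction. Those animals need brief pre-session fasts instead. You delivered the construct directly into cortex, so Cre in the liver has no inherited MEK1 transgene to switch on.

Start the ration a few days ahead, as your approved protocol allows, and put some millet in the cages so that it is familiar. Weigh and inspect the mice daily, adding food for any that approach the limit. Habituate them to the box, establish paw preference, and run sessions of your normal length, feeding afterward.

Have someone blind to the vector score successful retrievals per attempt, and compare learning curves with the mouse as the unit. At the end, confirm expression in the hemisphere opposite the reaching paw. A reliable group difference can then be read as an effect of MEK1 activation in the targeted neurons.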